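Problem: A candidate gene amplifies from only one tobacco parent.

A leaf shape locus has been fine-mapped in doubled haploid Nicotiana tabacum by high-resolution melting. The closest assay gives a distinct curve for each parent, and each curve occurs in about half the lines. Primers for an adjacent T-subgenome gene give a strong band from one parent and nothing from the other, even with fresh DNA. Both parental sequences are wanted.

Likely cause: This pattern can arise when one parent has lost the T segment, sometimes through replacement by its S counterpart. The melting assay may amplify the S homoeologue, whose curve passes for an allele and segregates 1:1. Truly T-specific primers find nothing. This mechanism is inferred rather than well tested, and redesigning specific primers will not settle it, because an empty lane can also mean a mismatch.

Action: Establish which copies exist.

1. Retrieve nearby assays rejected for poor amplification and list them in chromosome order. Look for a run failing in that parent and the same half of the lines. An occasional working assay within it is compatible with loss.
2. Place primers in sequence common to S and T, surrounding bases that separate them. Sanger sequence both parents. Overlapping peaks at those bases indicate both copies, so revisit primer fit. S peaks alone suggest T is missing.
3. Confirm using long-read depth divided by the chromosome average. T near zero with S near two indicates replacement, while S near one indicates simple deletion.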